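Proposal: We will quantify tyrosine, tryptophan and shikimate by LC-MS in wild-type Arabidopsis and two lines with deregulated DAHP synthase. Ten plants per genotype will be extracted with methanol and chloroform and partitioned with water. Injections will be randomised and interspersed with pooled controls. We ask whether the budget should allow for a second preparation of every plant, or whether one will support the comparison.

Review: Instrument drift is the usual objection, and your randomisation and pooled controls answer it.

I did consider whether the workup might transform an unstable compound that is plentiful in only some samples. Preparation can change identities, as when heat and base flip the handedness of amino acid esters during radiolabelling, with even neutral salts probably releasing base from the cartridge. In your lines, water partitioning turns accumulated arogenate into phenylalanine. For that to bias a comparison, however, the compound consumed or created must be among those reported. Neither is on your list, and water partitioning is suitable for all three compounds that are.

Budget for one preparation per plant and keep the extraction as written. Calibrate each analyte against its own standard, normalise to fresh weight, and compare genotypes with the ten plants as independent replicates.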